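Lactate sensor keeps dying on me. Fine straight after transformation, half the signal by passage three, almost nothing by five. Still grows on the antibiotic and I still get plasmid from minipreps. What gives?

Most likely, the sensor is costly and mutants that break it are taking over. The antibiotic only selects for the resistance gene, so dead sensors still miniprep fine.

Send early and late preps for whole-plasmid sequencing, looking for insertion elements, deletions between repeats and point mutations. Retransform the late prep into fresh cells too. If it stays dark, the plasmid is broken. If it recovers, suspect a host change or reduced copy number.

For now, start every experiment from a fresh transformant or early glycerol stock. For a lasting fix, lower the copy number or expression, remove repeated parts, and try a host without insertion elements, such as MDS42. Avoid excess glucose and poor aeration during propagation, since E. coli can make its own lactate and may keep the sensor switched on.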